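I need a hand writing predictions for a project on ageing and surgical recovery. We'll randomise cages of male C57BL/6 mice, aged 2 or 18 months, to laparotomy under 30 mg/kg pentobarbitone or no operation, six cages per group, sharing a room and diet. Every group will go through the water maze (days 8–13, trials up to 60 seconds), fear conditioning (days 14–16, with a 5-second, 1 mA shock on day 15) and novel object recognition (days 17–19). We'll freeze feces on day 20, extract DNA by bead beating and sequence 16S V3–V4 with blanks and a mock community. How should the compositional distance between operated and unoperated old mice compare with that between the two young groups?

By day 20 you will mainly be measuring how completely the gut community has recovered. Laparotomy and pentobarbitone can slow the gut, reduce feeding and provoke inflammation at either age. Young mice usually rebound quickly, whereas old mice have a weaker intestinal barrier and resolve inflammation more slowly. The same anaesthetic dose may also act longer in old mice, so the effect belongs to surgery and anaesthesia together.

The behavioural tests are treatments too. Swimming chills and stresses mice, and a five-second shock is a substantial stressor only five days before sampling. Both can shift the microbiota, but unoperated mice of each age receive them as well. To reverse the prediction, testing would have to erase the surgical difference in old mice or selectively amplify it in young ones. It seems more likely to prolong the disturbance in old animals that are still recovering.

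The pool and arenas also pass fecal organisms between cages, which could draw the groups together. However, brief, dilute exposures must compete with an established community and continual coprophagy among cagemates, so I would expect little convergence with ordinary cleaning. Freezing and bead beating are shared across groups and give no particular reason for the ranking to flip.

I would predict a larger distance between operated and unoperated old mice than between the two young groups, with the young groups overlapping more. The difference may be modest after nearly three weeks. Assess it as an age-by-surgery interaction at cage level, and compare the two distances directly against within-group spread, since old cages may have drifted further apart beforehand. Word the prediction as a greater surgery-associated shift at day 20 in behaviourally tested old mice, because one time point cannot separate a larger initial disturbance from slower recovery.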